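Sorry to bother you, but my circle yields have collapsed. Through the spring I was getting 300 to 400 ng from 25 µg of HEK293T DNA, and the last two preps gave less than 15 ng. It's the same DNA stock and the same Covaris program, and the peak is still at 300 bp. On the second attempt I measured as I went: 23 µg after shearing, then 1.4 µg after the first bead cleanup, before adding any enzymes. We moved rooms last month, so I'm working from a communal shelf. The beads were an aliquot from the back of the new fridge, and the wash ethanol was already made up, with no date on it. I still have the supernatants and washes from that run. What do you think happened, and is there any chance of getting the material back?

Your DNA was lost at the first bead cleanup, and there's a good chance most of the missing 21 µg or so is in the tubes you saved.

My first suspect is the beads, which may have frozen at the back of the fridge, aged, or been aliquoted without mixing. A close second is the ethanol, since a weak or wrongly made wash elutes DNA. Too low a bead ratio is also possible, so check your volumes. Failed binding leaves DNA in the first supernatant, whereas weak ethanol puts it in the washes.

1. Measure each saved fraction by Qubit and multiply by its volume. PEG and ethanol can skew the readings, but this much DNA should be obvious.

2. If it's in the supernatant, add one volume of beads from a trusted bottle, warmed to room temperature and thoroughly resuspended. Bind for 10 minutes, wash twice with fresh 80% ethanol, dry briefly and elute in your usual buffer.

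3. If it's in the washes, add a tenth volume of 3 M sodium acetate, 20 µg of glycogen and two volumes of absolute ethanol. Leave overnight at -20 °C, spin cold at full speed for 30 minutes, wash with fresh 70% ethanol and resuspend.

4. If it's in neither, it may be stuck on overdried beads. If you still have them, elute again at 37 °C for 15 minutes with mixing.

5. Check that the recovered DNA still peaks at 300 bp, top up with freshly sheared stock to your usual input, and continue to end repair. It hasn't seen any enzymes, so it should behave normally.

Before the next prep, replace both reagents and try a 1.8x cleanup on 1 µg of sheared DNA, expecting at least 80% back. Make the ethanol that day, and keep your own labeled beads away from the fridge's back wall.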